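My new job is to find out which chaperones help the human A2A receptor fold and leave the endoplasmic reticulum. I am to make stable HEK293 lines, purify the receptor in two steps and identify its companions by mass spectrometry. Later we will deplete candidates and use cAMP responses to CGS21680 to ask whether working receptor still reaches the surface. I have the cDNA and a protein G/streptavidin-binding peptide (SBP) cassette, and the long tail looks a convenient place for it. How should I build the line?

Both sets of data will come from the tagged protein. The chaperone list comes from whatever stays attached to it through purification, and the cAMP signal comes from its activation of Gs at the cell surface. Anything the tag does to signalling will be in my baseline before I deplete a single chaperone.

That rules out my convenient site. In stable HEK293 lines, A2A with this roughly 20 kDa cassette on its C-terminus needs about 20 to 30 times more CGS21680 for half-maximal cAMP than A2A with it on the N-terminus. I wouldn't notice from the usual checks, because antagonist still binds tightly and saturating agonist gives a comparable maximum.

Given my project, I must resist reading that as a folding or export defect. Hindered Gs coupling is the likely cause, and the lower receptor content of those lines may play a part.

Here is what I'll do.

1. I'll put two protein G domains, a TEV protease site and SBP, in that order, ahead of full-length A2A. The short N-terminus accepts this without an added signal peptide.
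2. I'll establish stable HEK293 lines with that construct, which gives potent cAMP responses and appears to signal like untagged receptor.
3. I'll record full CGS21680 curves as my baseline, since one saturating dose would conceal a change in potency.
4. I'll grow plenty of cells, because recovery from the two-step purification is low.
5. I'll capture the receptor through protein G, release it with TEV protease, recapture it on streptavidin and send the eluate for mass spectrometry.
6. After depleting each candidate, I'll repeat the full curve and measure surface receptor too, because receptor number affects potency.

I'm choosing this end for its agonist potency, and it isn't established that either end gives a truer set of binding partners. I'll treat the chaperones as candidates for the depletion experiments and order the N-terminal construct now.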